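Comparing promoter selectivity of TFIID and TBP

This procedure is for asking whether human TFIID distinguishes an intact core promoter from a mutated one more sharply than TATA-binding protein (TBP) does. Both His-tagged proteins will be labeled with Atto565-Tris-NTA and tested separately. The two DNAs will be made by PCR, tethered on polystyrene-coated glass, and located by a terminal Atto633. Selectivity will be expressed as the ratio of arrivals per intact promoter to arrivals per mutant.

Remove the Atto633 before either protein enters the chamber. It appears to attract TFIID labeled this way, and false arrivals on both DNAs would make a selective protein look less selective. Subtracting background from DNA-free areas misses these events because they occur at the DNA positions.

1. Put a unique NdeI site in the Atto633 primer for both templates, so that cutting releases about ten nucleotides with the dye.
2. Anchor each DNA by its other end, so that the promoter stays behind.
3. Image and save the positions, because most spots will soon be invisible.
4. Digest in the chamber and wash to clear the released ends. Expect to remove roughly 95% of the dye, although the corresponding reduction in false binding is not established.
5. Add protein and count arrivals at the saved positions. Subtract DNA-free background, since surface sticking still needs correcting.
6. Prepare all four protein and template combinations this way, so that their ratios are comparable, and calculate both selectivities from the digested chambers.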